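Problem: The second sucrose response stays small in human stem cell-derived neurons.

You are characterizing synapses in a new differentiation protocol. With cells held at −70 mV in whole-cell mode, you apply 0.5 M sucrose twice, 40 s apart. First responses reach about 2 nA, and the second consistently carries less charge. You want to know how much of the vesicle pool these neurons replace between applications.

Possible cause: Sucrose itself can raise access resistance, perhaps doubling it by the second application. More voltage is then lost across the pipette, so even a fully replenished pool gives less current. A consistent artifact produces consistent ratios. The doubling rests on limited evidence, so check your own cells.

Check: About 100 ms before each application, deliver a 5 mV hyperpolarizing step. Divide 5 mV by the peak capacitive current to obtain access resistance. Readings taken only at break-in and at the end can miss a reversible rise.

Remedy: Use series resistance compensation where stable, and fix exclusion limits beforehand. Multiply each response's current I by its uncompensated resistance R. If this is an appreciable part of the driving force V, recalculate every point as I/(1 − IR/V), using magnitudes, then subtract the steady state and integrate. This is only a sensitivity check, because it assumes linear conductance and ignores dendritic errors and resistance changes within a pulse.

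Report both resistances and their ratio. Describe the raw charge ratio as relative recovery, comparable between cultures with similar currents and resistance changes.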